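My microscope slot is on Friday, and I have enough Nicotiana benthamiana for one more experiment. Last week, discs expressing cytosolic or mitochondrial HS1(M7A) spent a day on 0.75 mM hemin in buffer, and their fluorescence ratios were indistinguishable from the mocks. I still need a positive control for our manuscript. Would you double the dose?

More hemin is unlikely to help. Without surfactant, even the cytosol can remain unresponsive, probably because little gets inside. On Thursday, start separate 24-hour treatments that alter the leaf's own production: 0.5–2 mM 5-aminolevulinic acid in darkness to boost heme, and 125–500 µM gabaculine to reduce it. Against matched mocks, EGFP/mKATE2 should drop with the first and climb with the second. Both your compartments should respond, as plastids do, whereas nuclei barely shift. Outcomes vary from lab to lab, so spare a few discs to recheck hemin in parallel.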